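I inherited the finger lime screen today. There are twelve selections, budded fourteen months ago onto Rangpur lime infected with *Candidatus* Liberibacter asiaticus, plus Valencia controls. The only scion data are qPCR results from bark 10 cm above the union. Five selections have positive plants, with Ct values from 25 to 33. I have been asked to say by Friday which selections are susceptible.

The natural first move is to resample at the tips and reject only the strong positives. But those tips are still connected to the Rangpur, which probably exports bacteria, living or dead, all the way up. Tip wood can occasionally match Valencia and still transmit nothing, on a plant with negative leaves. I could lose our best selection that way.

So Friday's answer is "unresolved," pending leaves. I will check each rootstock, accepting Ct up to 34, and begin repeated midrib and flush sampling, controls included.

I should take budwood now, before the stocks decline. Two apical pieces per plant, each 3–5 cm and subsampled for qPCR, will go onto healthy sweet orange. I will tip-prune at three months and test leaves at 12 and 24. Cutting back to 5 cm comes last, with new leaves tested after 30 days.

I will reject only for reproducible leaf infection or Valencia-like transmission. Selections negative in leaves, regrowth, and recipients stay, provided Valencia turns positive. I still cannot rule out faint infection, so monitoring continues.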